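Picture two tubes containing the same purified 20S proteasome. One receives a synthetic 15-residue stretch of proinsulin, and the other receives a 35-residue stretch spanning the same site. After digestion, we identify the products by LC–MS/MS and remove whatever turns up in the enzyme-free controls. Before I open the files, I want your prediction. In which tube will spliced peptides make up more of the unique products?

Counting possible pairings would lead you to the long substrate, and probably to the wrong tube. Products keeping an original end are about half spliced, and internal ones only about an eighth. Lengthening adds interior without adding ends, so the share usually falls. Separate products containing the first or last residue, in either partner, from the rest, and calculate each group's spliced fraction. Remember, too, that digested synthesis impurities can imitate splices without appearing in our controls. Find faulty precursors in undigested stock, exclude products sharing their junctions, and confirm key products with independently synthesized substrate.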